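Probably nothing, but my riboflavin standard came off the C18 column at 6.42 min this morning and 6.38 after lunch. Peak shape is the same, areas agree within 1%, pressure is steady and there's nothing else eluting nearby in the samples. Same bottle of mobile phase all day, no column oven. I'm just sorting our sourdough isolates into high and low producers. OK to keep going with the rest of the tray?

Yes, keep going. A shift of 0.04 min is about 0.6%, which is ordinary for a column without an oven. The lab probably warmed a little over the day, and reversed-phase retention typically falls by 1 to 2% per degree. With matching areas, unchanged peak shape and nothing eluting nearby, it won't affect which isolates you call high or low.

Just make sure the integration window is wide enough that the software keeps finding the peak, with about 0.2 min either side being plenty. Reinject the standard every ten or so samples and at the end of the tray. If its area stays within about 5%, that's ample for this sort of ranking, and if one check falls outside that, you only need to make a fresh standard and repeat the samples since the last good one.

Riboflavin is light sensitive, so use amber vials or keep the tray shaded while the remaining samples wait.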